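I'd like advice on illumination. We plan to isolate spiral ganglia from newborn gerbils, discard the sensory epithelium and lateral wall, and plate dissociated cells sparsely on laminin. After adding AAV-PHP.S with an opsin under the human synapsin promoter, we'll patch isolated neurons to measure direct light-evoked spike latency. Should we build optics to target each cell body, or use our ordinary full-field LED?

Lighting everything leaves the promoter to decide which cells respond. That becomes risky when a selector also works in an unexpected population whose activity is then attributed to the target. In gerbil cochleae injected neonatally, your vector can label most inner hair cells despite its neuronal promoter. Since those cells synapse onto the neurons, light could then evoke spikes indirectly.

That route requires hair cells, and yours will leave with the sensory epithelium before the vector is added. An isolated neuron in your dish has no hair cell input for a focused spot to avoid. Use the full-field LED and measure latency in the ordinary way.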